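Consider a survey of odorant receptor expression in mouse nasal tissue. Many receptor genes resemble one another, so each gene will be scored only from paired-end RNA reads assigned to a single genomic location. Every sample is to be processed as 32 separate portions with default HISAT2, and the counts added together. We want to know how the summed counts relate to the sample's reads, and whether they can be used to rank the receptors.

Start with N reads, of which U are reported at one location and M at several. The alignment rate is (U + M)/N. If d reads move from the second group to the first, it becomes ((U + d) + (M − d))/N, which is unchanged. The rate is therefore blind to a transfer that alters the very reads we count.

Portioning produces such a transfer in HISAT2 2.1.0 on deep human RNA with reads near 100 bases. With about 8–32 portions of paired reads, U grows by 1–2% and secondary alignments shrink by up to roughly a tenth. Its size in mouse tissue, and its influence on receptor ranks, must be measured.

HISAT2 carries splice junctions forward from earlier reads, so each portion builds its own collection. Portions might lack real junctions, or a complete run might accumulate spurious ones. These are conjectures, and they favor opposite outputs, so a larger U cannot be equated with accuracy.

It follows that we must compare the quantities we use. Align a representative sample twice complete and once in 32 portions, fixing version, index, options and threads per process. For each quantity Q, calculate:

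shift = Q(portioned) − Q(complete run 1)

noise ≈ |Q(complete run 2) − Q(complete run 1)|

Do this for unique reads, secondary alignments and receptor counts, and also compare read positions and ranks. The outcome tells us only whether portioning matters. If shifts are within noise or irrelevant to the ranking, portion similar samples.

Otherwise, both conjectures suggest the same experimental fix, which is to set `--no-temp-splicesite`, give all runs one trusted junction list and recalculate. Agreement could now conceal a shared loss of unlisted junctions, so compare spliced reads with the original complete run too. Accept the fix if the ranking agrees and the necessary junctions remain. Failing that, rank the receptors from complete samples aligned with the defaults.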